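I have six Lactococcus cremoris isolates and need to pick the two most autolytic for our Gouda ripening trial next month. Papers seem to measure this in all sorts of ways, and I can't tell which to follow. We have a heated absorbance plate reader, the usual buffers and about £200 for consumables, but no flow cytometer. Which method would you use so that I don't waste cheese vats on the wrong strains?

I would measure OD600 loss in a cheese-like buffer, then confirm the best three by enzyme release in milk. Buffer rankings don't always hold in cheese, so the second step protects your vats.

1. Grow three independent cultures per isolate in M17 with 0.5% lactose at 30°C, harvesting all in early stationary phase.
2. Spin at 5,000 g for 10 minutes, wash once in cold saline and resuspend to OD600 0.6 to 0.8.
3. Compare 50 mM sodium citrate, pH 5.2, containing 0.5 M NaCl, with 50 mM potassium phosphate, pH 6.5. Favour the citrate ranking if they disagree.
4. Read sealed 200 µL triplicates and blanks at 30°C every 30 minutes for 24 hours, shaking first. Keep parallel tubes at 13°C for a week.
5. Rank by percentage OD loss.

For confirmation, make 50 mL renneted curds using your usual scald and salt level, and store at 13°C. On days 1, 7 and 14, gently extract in buffer, spin out the cells and measure lactate dehydrogenase at 340 nm using pyruvate, NADH and fructose 1,6-bisphosphate. Small packs should roughly fit your budget.

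Choose the two releasing the largest share of their total activity, measured after bead beating. Check that both acidify on schedule and taste clean, since lysis won't rescue a slow or bitter starter.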